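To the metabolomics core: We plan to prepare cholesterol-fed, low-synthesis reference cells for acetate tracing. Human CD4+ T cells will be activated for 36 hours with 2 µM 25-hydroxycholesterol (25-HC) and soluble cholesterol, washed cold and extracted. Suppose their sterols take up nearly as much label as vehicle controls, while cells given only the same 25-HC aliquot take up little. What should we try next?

Degraded oxysterol would be most people's first guess, but in your scenario the same aliquot works alone.

We would look instead at your reliance on a block persisting after a second ingredient goes in. Something added to compensate for an inhibitor can also undo its action, so that the supposedly inhibited sample has a working pathway.

Your compensating ingredient is cholesterol. If it lets synthesis resume, your low reference will sit too high, and you could mistake real incorporation for assay background. Any normal behaviour in those cells might also be misread as showing that they need no pathway intermediates.

Under your conditions, soluble cholesterol restores the SREBP-2 target transcripts that 25-HC lowers, although feedback would predict deeper repression. Nobody knows why. Transcripts do not establish synthesis rates, so this is a likely explanation for such labelling, and needs checking.

Please divide each donor's cells among vehicle, 25-HC, cholesterol and the combination, with matched wells for RNA and tracing. Measure LDLR, HMGCS1, FDFT1 and DHCR7 relative to that donor's vehicle. As an alternative reference, titrate atorvastatin around 5 µM and let us confirm that labelling falls. If transcripts and labelling both rebound with the combination, stop treating it as a synthesis-blocked condition.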